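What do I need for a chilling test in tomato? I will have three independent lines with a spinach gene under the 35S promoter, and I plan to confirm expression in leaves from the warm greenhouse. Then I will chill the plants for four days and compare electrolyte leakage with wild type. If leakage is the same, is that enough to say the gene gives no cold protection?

You also need RNA from chilled leaves. In Arabidopsis on salt, 35S-driven willow SmAP2-17 loses much of its transcript, which likely hides its benefit. That does not establish a drop in chilled tomato, but it justifies checking. Sample warm and chilled plants when you measure leakage, with three biological replicates per line. Using cold-stable references, calculate ΔCt as transgene Ct minus mean reference Ct, then report 2^−(chilled ΔCt − warm ΔCt) beside leakage. Values near one support your negative conclusion. If all lines fall beyond replicate variation, report the test as inconclusive.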